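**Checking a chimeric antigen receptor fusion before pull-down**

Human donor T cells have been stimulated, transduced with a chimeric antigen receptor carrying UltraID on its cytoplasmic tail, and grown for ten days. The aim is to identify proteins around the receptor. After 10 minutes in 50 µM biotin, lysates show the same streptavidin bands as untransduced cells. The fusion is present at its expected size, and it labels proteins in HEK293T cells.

Change the incubation before rebuilding the receptor. Expanded primary T cells can show no labeling after a pulse that suits cell lines. Add 500 µM biotin from an aqueous stock for 16 hours at 37°C, or about 2 hours if timing matters. Use ordinary biotin-containing medium throughout, since withdrawing biotin can stress T cells. Wash well before lysis, and look for bands beyond those in a culture given no extra biotin. These settings have limited support, so compare 50 and 500 µM at both times with your receptor.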